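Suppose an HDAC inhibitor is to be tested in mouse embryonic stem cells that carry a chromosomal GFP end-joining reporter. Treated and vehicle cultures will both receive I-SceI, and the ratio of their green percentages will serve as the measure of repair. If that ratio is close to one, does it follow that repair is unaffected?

Green cells comprise nuclease-induced repair, R, plus background, B. The ratio is therefore roughly (R_drug + B_drug)/(R_vehicle + B_vehicle), which can stay at one while R falls and B rises.

Birabresib raises B in U251 EJ2-GFP cells. That effect isn't established elsewhere, so measure B here. Omitting nuclease makes R zero: compare drug with vehicle without I-SceI, at the assay's dose and duration.

If B is unchanged, use the ratio. If its rise is sizable against the usual nuclease-induced signal, the ratio is confounded, so measure repair with pre-cut, non-replicating reporter plasmids.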